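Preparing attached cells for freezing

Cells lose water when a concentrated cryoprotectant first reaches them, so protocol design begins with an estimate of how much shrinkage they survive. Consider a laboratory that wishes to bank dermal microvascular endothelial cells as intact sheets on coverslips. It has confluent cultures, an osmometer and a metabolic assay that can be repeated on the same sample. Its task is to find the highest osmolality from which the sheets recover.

The answer can depend on the solute. Although sucrose avoids added salt, it can damage endothelial sheets more than NaCl of equal nominal osmolality, which no single series can reveal. Prepare both in the same buffer at matching osmolalities, confirmed by measurement. Assay the sheets, expose them for 15 minutes, restore isotonic conditions and assay again after 24 hours. Plot each final-to-initial ratio relative to identically washed isotonic controls, and adopt a limit at which both curves remain high. Because experience varies among laboratories, establish the size and direction of any difference for each culture.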